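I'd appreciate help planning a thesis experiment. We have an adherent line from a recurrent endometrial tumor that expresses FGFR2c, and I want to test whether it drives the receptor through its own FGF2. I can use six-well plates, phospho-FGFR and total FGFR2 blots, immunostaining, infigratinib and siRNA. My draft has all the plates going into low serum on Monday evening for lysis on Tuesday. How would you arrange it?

Change Monday evening first: leave half the plates in 10% serum, and move the rest to 0.5% for 16 hours. Starvation markedly lowers endogenous FGF2 and resting receptor phosphorylation in one FGFR2c endometrial line in monolayer culture. Those cells still respond strongly to added FGF2, so your draft could produce a persuasive blot that misses a loop. Reports from different labs are mixed, with some FGF loops in other cancers surviving serum withdrawal, which is why you should try both conditions.

On Tuesday, give each half these four treatments for 30 minutes, always with 5 µg/mL heparin sulphate:

1. Add vehicle alone to measure the baseline.
2. Add 300 nM infigratinib to see how much of it depends on FGFR activity.
3. Add 10 ng/mL FGF2 with vehicle to test responsiveness.
4. Add FGF2 with infigratinib to confirm that the response is blocked.

Normalize to total receptor and count only the inhibitor-sensitive portion. A small FGF2 response in full serum is no cause for alarm if the baseline is already high. Also stain coverslips from both media for FGF2, keeping recombinant ligand off them.

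Should basal signal be weaker after starvation, continue in full serum. Should both signal and FGF2 be preserved, continue in low serum. If neither medium gives basal signal, report none detected once you have seen the FGF2 control work.

Even a parallel fall in ligand and phosphorylation won't establish self-stimulation, because serum might provide the activator. Follow up any full-serum signal with FGF2 siRNA and a non-targeting control in 10% serum, verify the depletion, and include wells with FGF2 added back. An unchanged band leaves the source unresolved among remaining FGF2, other ligands and serum. If the band fades and FGF2 restores it, write that up as support for an autocrine loop.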